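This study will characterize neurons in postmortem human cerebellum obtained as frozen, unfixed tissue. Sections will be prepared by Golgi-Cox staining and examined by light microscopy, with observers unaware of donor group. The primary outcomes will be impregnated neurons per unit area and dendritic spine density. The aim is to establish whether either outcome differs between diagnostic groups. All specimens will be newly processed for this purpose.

Impregnation will take place in ice water, because both outcomes depend on temperature. A month at ambient temperature yields roughly one neuron for every four revealed near 0 °C, and incubation at 37 °C leaves spines barely detectable. Reduced tissue self-digestion is one possible reason for the advantage of cold.

Thawed specimens will be trimmed to 3 mm and immersed in 1% mercuric chloride, 1% potassium dichromate and 1% potassium chromate under procedures for toxic chemicals. Jars will remain in darkness, with the ice replenished throughout. Refrigeration at 4 °C will not be substituted, as it lowers neuron yield by about a fifth. Solution will be replaced on days 1, 8, 15, 22 and 28. Slabs will be withdrawn on day 30, since a 15-day incubation shows fewer spines and branches.

Staining quality will be judged from neurons and spines, because isolated long dendrites also occur in poorly filled preparations. We accept a maximum visible reach about 15% below that obtained at room temperature. Every specimen in every group will receive the same 30-day cold impregnation.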